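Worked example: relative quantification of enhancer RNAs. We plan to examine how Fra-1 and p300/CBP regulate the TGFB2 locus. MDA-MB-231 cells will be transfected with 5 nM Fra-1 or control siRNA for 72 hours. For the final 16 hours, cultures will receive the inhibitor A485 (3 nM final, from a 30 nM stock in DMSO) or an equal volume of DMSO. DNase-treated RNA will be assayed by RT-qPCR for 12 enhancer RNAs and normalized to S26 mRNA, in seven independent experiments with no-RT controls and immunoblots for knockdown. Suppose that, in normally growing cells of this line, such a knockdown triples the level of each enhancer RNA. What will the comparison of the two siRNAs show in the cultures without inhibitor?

The obvious expectation is a threefold rise in each enhancer RNA with Fra-1 siRNA, since both groups receive the same vehicle. Could the DMSO itself alter transcription? At a typical 0.1%, it would hardly matter. Here, however, reaching 3 nM from a 30 nM stock is a tenfold dilution, so every culture, including those without inhibitor, spends 16 hours in 10% DMSO.

That exposure is severely toxic. Cells are likely to round up, detach and die in substantial numbers, and transcription in the survivors will be broadly disturbed. Short-lived enhancer RNAs will reflect this stress, and S26 mRNA may also shift. Sharing the solvent does not rescue the comparison, because damaged cells need not respond to Fra-1 loss normally, and seven repeats would only reproduce the damage.

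The threefold rise therefore cannot be expected, and whatever ratio emerges will not describe normal regulation. Check the intended A485 concentrations, prepare a stock at least 1,000 times the final dose, and repeat the design with matched DMSO at 0.1% or less.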